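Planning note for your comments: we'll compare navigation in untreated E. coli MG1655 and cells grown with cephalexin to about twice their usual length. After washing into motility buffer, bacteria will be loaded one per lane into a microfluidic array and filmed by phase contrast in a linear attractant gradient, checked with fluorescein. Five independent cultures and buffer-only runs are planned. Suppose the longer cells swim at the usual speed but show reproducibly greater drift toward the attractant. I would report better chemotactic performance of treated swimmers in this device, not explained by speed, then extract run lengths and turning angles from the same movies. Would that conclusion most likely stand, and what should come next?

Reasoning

The first place the two populations could diverge is the wash, since longer cells may pellet differently or lose flagella. Serious damage should lower swimming speed, though, and yours is unchanged. Loading may favour good swimmers, but your claim is already about swimmers. Division could resume once cephalexin is gone, yet motility buffer supports little growth, and with one cell per lane you would see it happen.

Inside the lanes, a longer body loses its heading more slowly and may be aligned more strongly by the walls. That could increase drift without any change in signalling, but it would still be better performance in this device. Could it mimic chemotaxis altogether? Cells entering from one end might simply keep going, or a slight flow might carry them. Both should also appear in your buffer-only runs, while fluorescein covers the gradient and five cultures cover an unusual preparation.

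The movies then become tracks, and here the two analyses differ. Drift needs only positions, whereas run lengths require software to recognise each tumble. A longer cell can interrupt its swimming while barely changing direction, so an angle threshold may discard its small turns. That would merge neighbouring runs and leave only the larger angles, inflating both measurements in the treated group. Narrow lanes could further reduce the visible outcomes to continuing or reversing.

I think your conclusion will most likely stand as worded, provided the advantage is absent in buffer alone. Go ahead with the track analysis, detecting events from speed dips as well as heading changes, and check a hand-scored subset from each group before interpreting longer runs as less frequent tumbling.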